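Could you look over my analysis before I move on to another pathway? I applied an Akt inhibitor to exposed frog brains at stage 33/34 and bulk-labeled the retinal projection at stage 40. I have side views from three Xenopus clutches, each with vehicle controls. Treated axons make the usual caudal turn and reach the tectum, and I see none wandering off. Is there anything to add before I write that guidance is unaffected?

Measure how much of the tract gets past the turn before writing that. Many axons can stop there while the rest produce just the normal trajectory you describe.

On blinded images, take the perpendicular width at the turn, located by control landmarks, and the largest width beyond it. Divide the second by the first for every well-filled brain, including those with tectal labeling. Vehicle siblings should come out around 1. A lower treated value suggests partial stalling, provided axons end at the turn and the bundle has not merely spread there.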